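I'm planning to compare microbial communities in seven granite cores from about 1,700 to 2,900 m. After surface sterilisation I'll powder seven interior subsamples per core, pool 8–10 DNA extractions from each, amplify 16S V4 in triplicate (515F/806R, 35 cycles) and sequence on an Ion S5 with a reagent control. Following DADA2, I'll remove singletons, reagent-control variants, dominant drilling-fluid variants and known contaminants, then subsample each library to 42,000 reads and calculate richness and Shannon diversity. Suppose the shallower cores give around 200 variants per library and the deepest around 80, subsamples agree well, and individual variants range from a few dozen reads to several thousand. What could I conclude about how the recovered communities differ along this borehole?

Richness would reflect sequencing effort if many variants sat near the detection limit, with only a few reads each. Here even the rarest have a few dozen among 42,000, so rarefaction curves should have flattened well before that depth, and more reads would add little. Every library is also compared at equal depth, and agreement between subsamples shows that the gap exceeds variation within cores.

You can conclude that the recovered communities are substantially less rich in the deepest core, with about 80 variants against 200, roughly 60% fewer. Shannon diversity will probably fall too, depending on evenness. That is a reproducible difference along this borehole, with the shallower rock yielding the richer communities.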